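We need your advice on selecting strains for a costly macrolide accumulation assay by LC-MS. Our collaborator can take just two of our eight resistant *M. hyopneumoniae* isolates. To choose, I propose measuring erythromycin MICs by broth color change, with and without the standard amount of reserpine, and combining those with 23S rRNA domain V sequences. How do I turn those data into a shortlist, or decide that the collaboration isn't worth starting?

Your shortlist depends above all on the reserpine concentration, and I would plan on 5 µg/mL. The standard 20 µg/mL addition restricts this organism's growth even when erythromycin is absent. It could lower apparent MICs and send your collaborator looking for transport that isn't there. The lower dose supports normal growth while leaving large shifts visible.

Begin with tolerance, since that behavior is documented for the ATCC 25934 lineage in one medium. For all eight isolates, set up replicate antibiotic-free cultures at 10⁶ CFU/mL containing 5, 10 or 20 µg/mL reserpine. Run the corresponding amounts of solvent separately, because reserpine is only the likeliest cause of inhibition. Include untreated cultures and sterile medium.

Inspect them once the untreated cultures change color, usually near 48 hours. A lag with reserpine alone identifies it as the cause, so keep the highest dose free of lag. A lag with solvent as well means repeating with less or another solvent. No lag anywhere makes 20 µg/mL usable. Validate your choice by daily colony counts through 96 hours, and move from 5 µg/mL only on that evidence.

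Next, measure the paired MICs at a constant solvent concentration, and repeat them independently. An isolate's run is valid only when its reserpine-only, solvent-only and untreated controls change color in step. Score it as the MIC lacking reserpine divided by the MIC containing it.

Now bring in the sequences. An isolate without a detected target mutation can score a hundred or more and would be an attractive candidate. A mutant scoring about four while staying highly resistant may have both mechanisms. Keep unshifted isolates in the freezer, as it is unsettled whether the low dose captures the entire effect.

The scores only suggest transport, which is why the accumulation assay is useful. Send the best two that reproducibly reach at least four, and postpone the booking if none does.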